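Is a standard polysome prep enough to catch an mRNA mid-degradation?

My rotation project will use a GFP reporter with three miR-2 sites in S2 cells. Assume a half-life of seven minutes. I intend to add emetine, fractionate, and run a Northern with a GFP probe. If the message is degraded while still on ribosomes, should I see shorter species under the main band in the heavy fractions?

Each lane is a snapshot of RNA sedimenting at that position, taken from cells that keep making new reporter while destroying the old. Under those conditions, emetine alone gives faint fragments, so a clean-looking lane could mislead you. Briefly stopping transcription beforehand makes them stand out, likely because intact RNA is no longer replenished.

I'd use actinomycin D at 5 µg/mL for about one half-life, so seven minutes or so, followed by emetine at 100 µg/mL for ten. Then harvest. Your main band will be weaker. This approach works for one unstable S2 reporter, so treat the timing as a first try for yours.

Replace the single GFP probe with separate 5′ and 3′ coding-region probes. Only the latter detects pieces that have lost their front ends. Also run a version with mutated miR-2 sites, which should yield far fewer pieces.

Don't claim that every fragment existed before treatment, as the amount formed during emetine is an open question. For your first gradient, put both constructs through both drugs.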